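Functions that share machinery often fail together, so removing one can exaggerate its importance. Starved Zymomonas bacteria make ATP after an acid pulse, while a mutant lacking ATP synthase's catalytic part does not. Yet, for unknown reasons, that mutant also makes ATP poorly from glucose, which needs no synthase. Subtracting its flat trace may therefore give the synthase too much credit.

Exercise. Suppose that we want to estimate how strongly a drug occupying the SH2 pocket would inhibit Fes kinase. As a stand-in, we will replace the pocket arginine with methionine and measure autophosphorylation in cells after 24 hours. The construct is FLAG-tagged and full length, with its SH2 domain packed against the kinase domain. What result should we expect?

Solution. The altered part has two jobs, and since one change can spoil both, the resulting defect need not measure either alone. Phosphopeptide binding corresponds to the synthase, and the kinase-activating contact to the other ATP routes. Expect autophosphorylation to be lost, but this may overpredict the drug's effect.

This substitution leaves the Fes SH2 domain folded yet perturbs interface residues without any ligand, although how much activity that costs is unknown. Before using the estimate, record ligand-free ¹H-¹⁵N HSQC spectra of wild-type and mutant domains under identical conditions, and map shifted or missing peaks onto the active-state interface. If they reach it, estimate the drug's effect on wild-type enzyme instead.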